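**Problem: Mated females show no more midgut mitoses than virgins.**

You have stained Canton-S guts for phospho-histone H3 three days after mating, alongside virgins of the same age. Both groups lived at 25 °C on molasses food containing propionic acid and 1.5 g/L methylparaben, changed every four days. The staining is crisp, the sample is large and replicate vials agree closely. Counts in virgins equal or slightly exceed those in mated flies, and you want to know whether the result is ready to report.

**Likely cause.** Suspect a raised control. Standard preservatives do not always stop microbes from forming slime in virgin vials, possibly because no larvae disturb the surface. Intestinal stem cells respond to microbial stress with up to severalfold more divisions, which can match the response to mating. Shared food does not prevent this, and replicates will agree closely if they all have the same problem.

**Diagnosis.** Tilt any remaining vials under a lamp and look for a shiny, tacky or mucous coating. If they have been discarded, set up virgins at the same density, temperature and transfer interval and inspect daily. Check the raw counts as well, since resting virgin guts should contain few mitoses.

**Remedy.**

1. If a coating forms, raise methylparaben (Nipagin) from 1.5 to about 3 g/L in both groups, keeping solvent equal. This is a starting dose drawn from practical experience, so verify that it stops the film without reducing survival or egg laying.
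2. Supply all flies with fresh food every one or two days, and sooner if the coating returns. If you study the microbiota, you may prefer transfers alone, although both measures alter it.
3. Note each vial's condition at transfer. Exclude slimy vials under a rule set beforehand, and state how many each group lost.
4. Count mitoses at fixed times after mating and add lineage tracing, such as esg-ReDDM. Expect little replacement in virgins after a week, as a full turnover takes about a month.
5. Run both groups on the original and revised regimes, estimating each mated/virgin ratio from vial means.

**Interpretation.** A fall in virgin counts that uncovers a mating difference points to husbandry. Low counts in both groups on clean food call for checks of mating success, timing and a responsive strain. Report no appreciable effect only when the baseline is clean and the confidence interval excludes a change that would matter.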